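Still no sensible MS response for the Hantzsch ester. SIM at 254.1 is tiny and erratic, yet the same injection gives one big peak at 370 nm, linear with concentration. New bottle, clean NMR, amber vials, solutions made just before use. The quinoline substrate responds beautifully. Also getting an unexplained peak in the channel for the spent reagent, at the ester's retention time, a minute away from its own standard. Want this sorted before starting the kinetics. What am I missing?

The ester is almost certainly oxidising in the ion source. Dihydropyridines readily lose two hydrogens and aromatise in positive electrospray, so most of the signal appears at 252.1 and SIM at 254.1 misses it. That ion has the same formula as the protonated spent reagent, so you need retention time to tell them apart. Pyridine formed in the vial would elute with its own standard, so a peak at the ester's retention time must arise after separation.

For the kinetics, I'd do the following:

1. Quantify the ester at 370 nm, where it is already linear and the pyridine barely absorbs. Keep MS for the quinoline.
2. Integrate the spent reagent only at its own retention time, and preserve that minute of separation.
3. Inject the reduced quinoline product alone, since it can also lose hydrogen in the source and must be resolved from the substrate.
4. Reinject a quenched aliquot after the longest expected autosampler wait, to check that the reaction has stopped and the ester survives.

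For quick confirmation, lower the spray and cone voltages separately. A shift from 252 towards 254 implicates the source, although oxidation may persist at every usable setting. If the UV detector is upstream, one injection with the lamp off tests the less likely possibility of photo-oxidation in its cell.

If MS detection becomes essential, try 252.1 at the ester's retention time, with 254.1 as support when visible. Conversion can drift, so check the response against UV across concentrations, in reaction matrix and through a batch before calibrating on it. If it is unstable, try ammonium formate with gentler settings, or negative mode.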